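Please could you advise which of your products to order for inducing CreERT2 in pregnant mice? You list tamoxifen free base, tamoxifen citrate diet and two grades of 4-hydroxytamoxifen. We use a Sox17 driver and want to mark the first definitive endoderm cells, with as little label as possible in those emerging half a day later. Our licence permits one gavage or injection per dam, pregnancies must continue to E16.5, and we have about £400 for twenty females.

Order the 4-hydroxytamoxifen grade with the higher Z-isomer content, ideally at least 98%. It acts and clears faster than tamoxifen, while diet is far too prolonged. About 25 mg covers twenty dams. If that exceeds £400, buy the mixed-isomer grade and dose by Z content.

1. Dissolve it in warm ethanol, mix into oil, evaporate the ethanol and use it fresh, protected from light.
2. Start with one intraperitoneal injection of 25 mg/kg, comparing E6.5, E6.75 and E7.25 in a few dams. Two-hour matings tighten staging.
3. Check labelling at E8.5, then survival and unwanted label at E16.5 before committing the rest, halving the dose if pregnancies fail.

Expect enrichment at best at twelve hours. If your driver strengthens between stages (check by oestrogen receptor staining), lingering drug could favour later cells, and dosing earlier may just label fewer. Then identify early derivatives by their loss of label as dosing is delayed. Sox17 also labels visceral endoderm, some of which joins the gut.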